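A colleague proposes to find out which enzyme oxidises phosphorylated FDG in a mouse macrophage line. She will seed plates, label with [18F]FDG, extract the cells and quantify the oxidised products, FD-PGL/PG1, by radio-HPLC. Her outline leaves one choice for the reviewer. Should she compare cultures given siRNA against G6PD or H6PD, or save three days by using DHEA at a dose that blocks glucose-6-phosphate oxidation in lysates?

Silence the two enzymes separately, and confirm each loss on an immunoblot. Start with 12.5 nM siRNA pools and a non-targeting control, adjusting delivery for macrophages if needed. At 72 h, label without inhibitor and compare the percentage of radioactivity in FD-PGL/PG1.

The shortcut risks a false exclusion. In human HT29 cells, DHEA inhibits the lysate reaction yet increases that percentage and FDG uptake in whole cells. G6PDi-1 increases both as well. G6PD nevertheless helps make the products there, as its knockdown reduces their percentage while H6PD knockdown scarcely alters it. The drugs may also act on H6PD.

Those results differ between labs and may not extend to mouse macrophages, so she should check DHEA's direction before using it. Expose intact cells to drug or vehicle for an hour, add FDG for another hour, starting with 1 g/L glucose, and measure both the percentage and uptake per cell. A rise would disqualify the peak as a measure of inhibition.

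I recommend spending the three days on the siRNA option.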